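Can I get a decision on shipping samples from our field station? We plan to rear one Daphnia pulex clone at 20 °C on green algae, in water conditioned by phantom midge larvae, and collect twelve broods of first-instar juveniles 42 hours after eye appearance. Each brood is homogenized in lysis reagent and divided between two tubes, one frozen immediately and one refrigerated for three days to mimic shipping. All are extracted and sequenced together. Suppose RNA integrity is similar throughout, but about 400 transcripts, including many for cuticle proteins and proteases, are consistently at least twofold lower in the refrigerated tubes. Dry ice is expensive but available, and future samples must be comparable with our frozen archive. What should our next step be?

Look first at where the two tubes part company. Each brood is homogenized before it is divided, so both halves share the same animals, predator exposure and developmental age. A consistent difference between them must arise at or after the split.

Cuticle proteins and proteases naturally suggest moulting, since their expression swings sharply over the moult cycle. A small staging error could therefore separate two broods, but it cannot separate two halves of one homogenate. A biological response to cold is also implausible, because properly lysed cells no longer regulate their genes.

What about technical accidents? Everything is extracted and sequenced together, which makes a batch effect unlikely. Carapace fragments might be divided unevenly, but unless one treatment always received the bottom of the tube, that would scatter the results in both directions across twelve broods.

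Similar RNA integrity might tempt us to accept refrigeration anyway. However, that measure mostly reflects ribosomal RNA and does not show that each messenger is recovered equally. Some transcripts might decay in the refrigerator. Alternatively, freezing and thawing might release extra RNA from tissue clinging to the cuticle, so that the frozen tubes gain what the refrigerated ones appear to lose. These data do not establish either mechanism.

Do we need to know which it is? Your requirement is comparability with a frozen archive, and under either explanation freezing matches that archive while refrigeration does not. Discarding the 400 transcripts would be costly, because cuticle genes are plausible contributors to the defences that midge larvae induce. A numerical correction would assume that the bias stays constant across shipping times and temperatures, and a different preservative would introduce another handling difference to validate.

Pay for the dry ice. Homogenize and freeze the samples at the station just as you did for the archive, and keep them frozen until extraction. Pack enough to outlast a delay of a couple of days, and confirm that some remains on arrival. I am confident in this decision, even though the cause of the difference is uncertain, and I would not postpone it for another storage experiment.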